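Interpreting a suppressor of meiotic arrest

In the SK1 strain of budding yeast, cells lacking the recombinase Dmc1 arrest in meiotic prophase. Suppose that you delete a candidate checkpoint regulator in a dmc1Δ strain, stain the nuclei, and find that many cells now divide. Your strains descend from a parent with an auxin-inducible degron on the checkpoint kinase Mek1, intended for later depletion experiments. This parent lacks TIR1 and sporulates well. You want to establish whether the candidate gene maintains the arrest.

Count the MEK1 tag as a third mutation. A degron can lower a protein as much as tenfold with neither auxin nor TIR1 present. Cells that repair their breaks promptly may manage on what remains, whereas dmc1Δ cells may fail to hold their arrest. Sharing the tag therefore does not cancel its effect.

First score divisions in tagged dmc1Δ cells and in the untagged double mutant. Then complete the set of wild type, both single mutants and double mutant, each with and without the tag. Blot stage-matched, uninduced samples with an antibody against Mek1 itself, because an anti-tag antibody misses the untagged reference.

Within each background, subtract the fraction dividing in dmc1Δ from that in the double mutant, using independent cultures to estimate uncertainty. Rescue that persists without the tag belongs to the candidate deletion. If tagged dmc1Δ cells already divide, the tag is a suppressor. If division needs both changes, report a joint effect.

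Many tags are harmless. When abundance and mutant phenotypes match the untagged controls, interpret the cross normally.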